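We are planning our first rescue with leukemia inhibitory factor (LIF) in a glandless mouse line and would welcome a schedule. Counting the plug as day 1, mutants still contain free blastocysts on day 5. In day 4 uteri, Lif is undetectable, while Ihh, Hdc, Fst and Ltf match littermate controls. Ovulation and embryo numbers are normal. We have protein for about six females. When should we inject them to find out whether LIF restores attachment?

Inject on the morning of day 4, when the natural LIF pulse would occur. A later dose is worth considering when gland deficiency comes with a weak progesterone response, because priming may then run behind and leave the uterus unready on the usual day. That shows up as low Ihh, Hdc and Fst with high Ltf. All four match your controls on day 4, so you have no lag to accommodate.

Give 50 µg LIF intraperitoneally at about 09:00. On day 5, inject blue dye intravenously, collect the uteri and count the bands. Run vehicle-treated mutants and normal littermates on the same schedule, so that you know both the unaided attachment rate and the number of sites to aim for. Stain for COX2 around the embryos to confirm attachment. Flush any horns without bands to check that blastocysts were present.

Put all six doses into this schedule. If treated mutants show clearly more attachment than vehicle-treated ones, LIF restores that step. Decidualization and survival to term would need separate cohorts.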